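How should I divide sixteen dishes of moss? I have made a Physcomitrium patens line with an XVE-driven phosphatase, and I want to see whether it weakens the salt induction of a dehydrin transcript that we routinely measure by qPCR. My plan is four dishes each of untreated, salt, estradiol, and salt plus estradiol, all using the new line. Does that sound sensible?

I would give eight dishes to the strain you transformed and put salt on all sixteen. Your salt response is already established, but your plan cannot tell the phosphatase from the chemical that induces it.

Estradiol is not always inert. In Arabidopsis lacking XVE, it can blunt MEcPP-triggered unfolded protein response markers without altering the underlying silencing or metabolite buildup. Support for this is slim and says nothing definite about moss, so let your parental dishes settle it.

Treat four dishes per strain with estradiol and four with solvent, side by side, using the lowest dose and shortest exposure that induce reliably. Score each dish as reference Ct minus dehydrin Ct. Using group means, calculate:

Log2 phosphatase effect = (transgenic estradiol − transgenic solvent) − (parent estradiol − parent solvent).

Test the strain × estradiol interaction by two-way ANOVA and give its confidence interval. Also compare the two solvent groups for leakiness or insertion effects. You lose information about unstressed moss, which you can collect later. If the stressed parent proves unaffected by estradiol, single-line follow-ups become easier to defend.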